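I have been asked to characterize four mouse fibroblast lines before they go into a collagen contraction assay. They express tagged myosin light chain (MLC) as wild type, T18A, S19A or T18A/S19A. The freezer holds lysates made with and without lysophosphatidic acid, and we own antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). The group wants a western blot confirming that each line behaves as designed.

My acceptance criteria must allow a #3674 band in S19A. If I required wild type to be the only positive, I could discard a perfectly good line. Rho-kinase can still phosphorylate T18 in that mutant, and on a membrane this antibody recognizes the singly phosphorylated product.

After stimulation, I therefore expect #3674 to detect wild type and S19A, leaving T18A and T18A/S19A blank. The pS19 antibody should detect wild type and T18A.

I will identify the tagged protein against a vector control, then rerun the lysates on Phos-tag gels, which separate MLC by phosphate number. On parallel blots with each antibody, the S19A signal should align with the one-phosphate form of identically tagged wild type.

Testing parental lysates or staining coverslips would not settle this, since the antibody can appear strictly di-phospho-specific in both. Each mutant needs checking in each assay. My expectation comes from porcine endothelial cells, so these blots must also confirm it in fibroblasts. If this stimulus drives little T18 phosphorylation, the S19A band could be faint or missing.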